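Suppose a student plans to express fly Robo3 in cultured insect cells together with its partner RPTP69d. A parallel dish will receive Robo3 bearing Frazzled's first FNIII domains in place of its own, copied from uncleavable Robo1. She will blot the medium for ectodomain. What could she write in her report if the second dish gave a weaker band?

Release from the surface roughly equals surface receptor multiplied by cutting rate and time, so either less exposure or slower cutting weakens the band. This chimera retains Robo3's cleavage pattern while losing detectable RPTP69d binding and the RPTP69d-driven surface gain. She could write "less ectodomain accumulated," but "the receptor resists cleavage" would overreach.

Separating the terms requires lysate and medium blots, co-immunoprecipitation and surface-to-total ratios for both receptors, with and without RPTP69d. She should map the cut, try small local mutations and accept only one that lowers release while preserving binding and the surface gain.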